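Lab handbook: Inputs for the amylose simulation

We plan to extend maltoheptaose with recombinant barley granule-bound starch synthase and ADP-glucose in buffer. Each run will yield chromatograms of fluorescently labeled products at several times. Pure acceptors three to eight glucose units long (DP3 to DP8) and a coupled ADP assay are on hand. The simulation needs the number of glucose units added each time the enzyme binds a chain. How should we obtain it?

1. Measure each acceptor's initial rate, because activity almost triples at DP8.
2. Follow maltotriose past DP7. Products look distributive (released after each addition) through DP6, then DP7 accumulates and a tail forms.
3. Compare profiles with a release model using those rates, at equal glucose incorporation. Assuming equal rates could underpredict maltoheptaose's repeat additions about threefold.
4. Sample DP8 reactions at several low conversions and subtract starting impurities. Extrapolate the multiply extended share of products to zero conversion, where rebinding vanishes.
5. Allow multiple additions per DP8 binding if that share stays clearly positive. If it approaches zero, enter one.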